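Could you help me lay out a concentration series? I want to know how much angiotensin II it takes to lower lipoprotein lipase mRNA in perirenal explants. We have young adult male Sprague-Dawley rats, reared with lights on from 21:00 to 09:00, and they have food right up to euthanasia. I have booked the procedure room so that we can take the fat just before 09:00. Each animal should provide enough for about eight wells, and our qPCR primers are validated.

Keep your booking. Morning harvests cause trouble when they coincide with lights-on, because this depot can then ignore the hormone despite normal feeding, probably owing to low phospholipase C β4. Your fed rats will have had almost 12 hours of light, which is a responsive point in their cycle. A standard concentration series is appropriate.

1. Distribute each rat's fat across all conditions, so that every donor supplies a whole curve.
2. Use vehicle and tenfold steps from 0.01 nM to 1 µM. The top dose is a reference and lies far above circulating levels.
3. Give all wells the same preincubation, then treat for 24 hours.
4. Normalize the lipase Ct to a stable reference gene and subtract that animal's normalized vehicle value. This gives ΔΔCt, and relative expression is 2^(−ΔΔCt).
5. Fit expression against log concentration, counting rats as your replicates. Quote a half-maximal concentration only if both plateaus are defined.

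Use the scatter among your first few donors to decide how many more you need.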